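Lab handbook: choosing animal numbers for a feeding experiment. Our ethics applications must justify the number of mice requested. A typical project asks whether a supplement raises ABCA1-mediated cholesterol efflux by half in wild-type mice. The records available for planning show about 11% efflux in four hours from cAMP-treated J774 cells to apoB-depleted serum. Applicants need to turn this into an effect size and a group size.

1. Assume an ABCA1 baseline near 1 percentage point (range 0-2), because most of that 11% leaves by other routes. Human-serum expectations can inflate this baseline severalfold.
2. Target a 0.5-point increase. Taking half of 11 would leave the experiment badly underpowered.
3. Pilot each serum with and without cAMP and subtract the blank-corrected totals, because the assumed baseline comes from only one laboratory.
4. Request roughly 16 × (SD / 0.5)² mice per group, using the between-mouse standard deviation of those differences. This gives about 80% power at two-sided 5% significance.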